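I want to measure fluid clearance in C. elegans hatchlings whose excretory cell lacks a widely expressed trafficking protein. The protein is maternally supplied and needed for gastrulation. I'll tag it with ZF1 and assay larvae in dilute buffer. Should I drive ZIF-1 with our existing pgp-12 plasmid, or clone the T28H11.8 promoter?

Best answer: Your driver will be working in embryos, and specificity in one biological state needn't carry over to another. The antibody CC1 normally identifies the spinal cord's insulating cells, yet after injury it can label neurons too, for unknown reasons. In your case, extra cells would lose the protein, and any resulting swelling would be blamed on the excretory cell.

Reporters for pgp-12, like those for glt-3, do appear in other embryonic tissues. Clone the 785 bp upstream of the T28H11.8 start codon, image its reporter throughout embryogenesis, and confirm that your protein vanishes from the target while neighbours keep it. Also use zif-1(gk117), since endogenous ZIF-1 would otherwise degrade the protein in early somatic cells. Check that tag-only, no-driver animals hatch with normal canals.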